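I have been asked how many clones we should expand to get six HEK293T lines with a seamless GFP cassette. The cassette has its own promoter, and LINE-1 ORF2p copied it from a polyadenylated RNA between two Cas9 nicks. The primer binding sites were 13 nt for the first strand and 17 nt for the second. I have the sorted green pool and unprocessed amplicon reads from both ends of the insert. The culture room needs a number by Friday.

Counting every green clone as correct could leave me with half the lines we need. ORF2p favors poly(A) and tolerates mismatches, so the first strand can apparently start on the tail, adding bases while GFP still expresses. I will calculate indel-free reads over all quality-passing reads for each junction, retaining large indels. Six divided by the lower fraction gives a rough minimum, about twelve clones at 50%, before spares. If we rebuild, I will try 30 nt for both sites, since 50 nt can cost efficiency. Evidence for those lengths is thin, so I would resequence both ends.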